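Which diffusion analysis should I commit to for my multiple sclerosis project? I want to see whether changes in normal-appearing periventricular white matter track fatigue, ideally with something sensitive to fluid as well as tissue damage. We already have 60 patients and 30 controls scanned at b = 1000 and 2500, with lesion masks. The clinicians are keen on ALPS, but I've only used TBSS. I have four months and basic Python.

I'd commit to NODDI, fitted with AMICO in Python. It suits your shells and estimates both fluid (isotropic fraction) and tissue damage (neurite density).

- Denoise, correct distortion and motion, and pilot five scans in month one.
- Measure in native space, in a band about 3 to 10 mm from the ventricles, excluding lesions dilated by one voxel. Check overlays, since CSF contamination mimics increased fluid.
- Prespecify those two measures and regress fatigue on each, adjusting for age, sex, depression, disability, and lesion and ventricular volumes.

Sixty patients can detect correlations of about 0.35 or more. DIPY's free-water tensor model is an alternative, although b = 2500 can bias it. Offer ALPS from the b = 1000 shell as a secondary outcome, since it reflects fibre structure and isn't specific to fluid.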